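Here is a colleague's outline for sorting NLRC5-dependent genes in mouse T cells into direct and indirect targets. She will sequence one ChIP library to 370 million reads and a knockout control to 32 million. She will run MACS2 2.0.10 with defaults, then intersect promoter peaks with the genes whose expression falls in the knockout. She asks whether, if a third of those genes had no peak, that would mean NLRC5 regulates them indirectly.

That conclusion would not follow. At this depth, her pipeline finds only about half the peaks that subsets yield, so direct targets could be labelled indirect. Before intersecting, she should also call five random subsets of 30 million reads, leaving the control and settings unchanged. Any location that recurs there but is missing from the full call should be tested in a biological replicate or by ChIP-qPCR against the knockout. If those sites prove real, she should classify genes using the subset peaks. Otherwise, she should use the full call.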